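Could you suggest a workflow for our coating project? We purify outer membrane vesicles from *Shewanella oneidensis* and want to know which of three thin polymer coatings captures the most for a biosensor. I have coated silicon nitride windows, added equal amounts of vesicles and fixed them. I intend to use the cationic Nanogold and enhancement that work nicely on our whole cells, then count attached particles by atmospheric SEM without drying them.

Add a heavy-metal lipid counterstain between enhancement and imaging. A surface label that displays whole cells can barely reveal vesicles, so even your best coating might appear empty.

Set aside two days and handle the stains in a fume hood. Prepare 0.15 M cacodylate with 2 mM calcium chloride at pH 7.4, and rinse the windows with it. Use the same buffer for a 20-minute treatment with 2% osmium tetroxide and 1.5% potassium ferricyanide. Build up the metal with filtered 1% thiocarbohydrazide for 20 minutes, followed by 2% aqueous osmium tetroxide for 30. Refrigerate overnight at 4 °C in 2% uranyl acetate, then give 0.4% lead citrate two minutes. Wash three times in distilled water after every stain. View under 10 mg/mL glucose at 30 kV and compare vesicles per 100 µm².

Process a vesicle-free window for each coating too, since polymers may take up stain or collect precipitates. Detection efficiency is unknown for your material, so first compare loaded windows with and without counterstain, and treat the final counts as relative.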